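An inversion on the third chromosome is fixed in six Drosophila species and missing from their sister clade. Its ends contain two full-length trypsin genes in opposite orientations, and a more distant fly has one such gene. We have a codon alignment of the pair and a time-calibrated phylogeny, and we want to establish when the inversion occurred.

Let the inversion have age t, with duplication preceding it by d. At neutral rate r per copy, corrected synonymous divergence is K = 2r(t + d).

Staggered breaks give d = 0. Breaking between existing tandem genes produces the same orientations with d > 0, which neither parsimony nor a single-copy outgroup excludes. Hence, without later gene conversion, t ≤ K/(2r), approximately. Assuming equality requires structural support, such as shared spacer and truncated genes.

Inheritance constrains t independently of d. Barring ancestral polymorphism, it lies between the six carriers' common ancestor and their split from the sister clade. Report that interval.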